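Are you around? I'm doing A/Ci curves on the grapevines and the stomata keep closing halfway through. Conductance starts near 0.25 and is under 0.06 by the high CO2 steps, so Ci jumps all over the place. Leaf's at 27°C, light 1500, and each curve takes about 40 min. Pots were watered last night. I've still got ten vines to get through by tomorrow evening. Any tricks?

My best bet is that the long curve and high CO2 are closing them, probably helped by dry chamber air. On the next vine, try this:

1. Hold leaf VPD around 1.0 to 1.3 kPa, roughly 65 to 70% humidity at 27°C. Bypass most of the desiccant or add moisture, watching for condensation.

2. Cut the curve to about 20 minutes. Once conductance is steady, run 400, 300, 200, 100, 50, 400, 600, 800, 1000 and 1400 ppm, allowing 60 to 120 seconds each. Don't wait for conductance to stabilise at each step, and match the analysers as CO2 changes.

3. Work from about two hours after sunrise until midday, using mature sun leaves. Keep the whole vine well lit, and have the next one waiting in the light.

4. Check that the pots are still moist, draining and shaded from direct sun.

If it still closes, hold a fresh leaf at 400 ppm for 15 minutes. Steady conductance points to the CO2 steps, so use just 700 and 1200 at the top. If it falls anyway, suspect VPD, water supply or the clamp. Avoid major veins, ease the gasket without causing a leak, and try light at 1200 if that still saturates.

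Treat points below about 0.05 to 0.06 conductance as suspect, because patchy closure and cuticular water loss distort Ci in grapevine. Your existing curves may still give Vcmax from the low CO2 points taken before closure, but don't fit Jmax to those tails.

If you have an LI-6800 with dynamic assimilation, a ramp of about ten minutes can outrun much of the closure. Otherwise, fall back on the 400 to 50 steps and report Vcmax alone.

At about 35 minutes per vine including settling, ten need six hours. Test the settings on two or three today if they're still open, and start early tomorrow. Always log the first steady 400 reading, so every vine gives you something comparable.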